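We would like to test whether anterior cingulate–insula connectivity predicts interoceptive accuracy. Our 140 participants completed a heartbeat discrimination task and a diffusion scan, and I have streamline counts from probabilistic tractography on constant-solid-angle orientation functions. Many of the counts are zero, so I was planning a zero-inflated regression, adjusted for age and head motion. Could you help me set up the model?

Examine those zeros before modeling them. This connection crosses powerful anterior–posterior bundles that often pull streamlines away, so your regression could end up relating behavior to tracking failure.

1. View the deep frontal white matter lateral to the cingulate. If front-to-back orientations prevail, mask that crossing zone, excluding badly registered voxels.
2. Bring everyone's voxels and orientations into correspondence, and measure amplitudes on a few hundred matching directions.
3. Compute the between-participant standard deviation for each voxel and direction. In each native mask, replace amplitude with amplitude / standard deviation. This is the crucial change, because it lifts weak, reproducible orientations.
4. Rerun the same constrained tracking. Confirm that the route follows the extreme capsule, as macaque tracers indicate, and that gains favor insular and ventrolateral prefrontal targets over frontal cortex generally.
5. Only then choose a count model, since many zeros may have disappeared.

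Validation is sparse and does not extend to multi-tissue deconvolution. Check that deviations estimated from either half of your sample give similar counts, and publish the behavioral association with and without the correction.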